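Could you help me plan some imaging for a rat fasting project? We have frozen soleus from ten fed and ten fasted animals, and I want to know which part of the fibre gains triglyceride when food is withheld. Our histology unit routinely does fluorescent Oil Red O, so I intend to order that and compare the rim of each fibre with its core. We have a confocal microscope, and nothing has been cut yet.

Change the order to BODIPY 493/503. Oil Red O can exaggerate the rim's share of lipid, possibly because its background hides droplets and it stains membrane lipids. Expect it to miss half the droplets or more. You could see storage at the rim in every rat while overlooking a gain in the core.

1. Mount fed and fasted cryosections together on each slide. Fix them, label fibre type and laminin, then apply BODIPY for 20 minutes in darkness.
2. Excite at 488 nm and record your emission window. Collecting at 570–650 nm, well above the green peak, has been proposed to favour triglyceride.
3. Finish imaging within about a day, since droplet counts can decline even while stained area holds.
4. Use the laminin outline to define a 2 µm rim and the remaining core. Repeat with 5 µm, although the narrower band may better represent subsarcolemmal lipid.
5. With uniform thresholds, calculate content as 100 × stained area / region area. Record droplet density and size as well.
6. Begin with at least 13 fibres per type per muscle. Repeatedly subsample a larger pilot set to see where the mean settles.
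7. Follow the same fibres through serial sections and calculate the coefficient of variation, 100 × SD / mean. Around 6% is a reasonable benchmark, and your effect should exceed your own value.
8. Test the region-by-feeding interaction, with the rat as the experimental unit.

This advice rests on limited human evidence, and BODIPY is not proven unbiased. Check how it transfers to rats by staining some adjacent sections with each dye, and use electron microscopy if you can prepare suitable tissue. Should Oil Red O prove your only option, describe changes in staining and leave the preferred storage site unresolved.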